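A cytometrist naturally assumes that albumin won't affect a cell-displayed protein that doesn't bind it. At blood-like concentrations, however, albumin can raise that protein's target-binding signal, possibly through crowding, and so imitate improved affinity.

Likewise, on boronate columns, which capture sugar-bearing proteins, the customary high salt can retain an acidic protein that bears no sugar, possibly by screening charge repulsion. In each case, a supposed bystander is plentiful enough to shift the measurement.

Worked case

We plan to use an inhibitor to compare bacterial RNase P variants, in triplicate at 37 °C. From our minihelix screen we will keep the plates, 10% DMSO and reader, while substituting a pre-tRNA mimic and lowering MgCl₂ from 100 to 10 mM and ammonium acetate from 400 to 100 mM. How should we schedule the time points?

Any schedule will depend on a bulk ingredient inherited from another assay, and weak effects add up at bulk concentrations. DMSO occupies the position of the albumin or salt, although here the known error runs downwards. Sampling could end before much product forms, making sound variants look defective.

RNase P can withstand 30% DMSO with a minihelix in high magnesium and salt, but only about 2% under the more native conditions. Settle the solvent first by titrating DMSO from 0 to 10% in the new assay. If the dose requires more than is tolerated, dissolve fresh inhibitor in PEG 200, checking solubility and repeating the titration. Then choose time points within each variant's linear phase in the final solvent.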